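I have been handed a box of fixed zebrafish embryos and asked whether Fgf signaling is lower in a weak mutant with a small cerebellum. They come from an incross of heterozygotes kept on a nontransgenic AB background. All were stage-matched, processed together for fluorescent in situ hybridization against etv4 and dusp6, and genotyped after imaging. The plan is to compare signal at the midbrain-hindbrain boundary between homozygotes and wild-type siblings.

Could the readout have changed the phenotype? That can happen when a weak mutant carries a signaling reporter, because compromised tissue may fail under a disturbance that controls tolerate. I would then need mutants with and without the reporter. These fish carry no transgene, however, and the probes met their endogenous transcripts only after fixation. The planned comparison stands. I will measure background-subtracted signal in the same anatomical region, blind to genotype, and compare homozygotes with their siblings using one value per embryo for each gene.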